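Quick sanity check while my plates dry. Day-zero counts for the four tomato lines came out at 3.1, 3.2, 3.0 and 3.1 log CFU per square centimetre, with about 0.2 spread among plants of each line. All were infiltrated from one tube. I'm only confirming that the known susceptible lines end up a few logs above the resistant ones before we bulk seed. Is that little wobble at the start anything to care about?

No, that's a good, even start. The largest gap between lines is 0.2 log, or about 1.6-fold, which matches your plant-to-plant spread and is tiny beside the hundredfold or greater difference you're looking for.

Carry on and compare the final log counts directly, with no correction for day zero. Plate a wide dilution series, roughly neat to a millionfold, so that both resistant and susceptible lines give countable colonies. If they separate as expected, go ahead and bulk the seed.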